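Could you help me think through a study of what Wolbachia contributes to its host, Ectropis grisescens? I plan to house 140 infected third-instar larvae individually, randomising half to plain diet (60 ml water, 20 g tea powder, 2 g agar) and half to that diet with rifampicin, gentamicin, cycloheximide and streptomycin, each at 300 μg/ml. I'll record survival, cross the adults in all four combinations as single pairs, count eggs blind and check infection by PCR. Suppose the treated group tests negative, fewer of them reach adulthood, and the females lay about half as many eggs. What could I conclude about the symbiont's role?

I start from why antibiotic curing works: it relies on drugs that hit bacteria while largely sparing the animal. Rifampicin, gentamicin and streptomycin broadly fit, but cycloheximide blocks eukaryotic ribosomes. It belongs in bacterial culture media, where suppressing fungi is useful, and a caterpillar has the same vulnerable machinery as those fungi.

Could the dose be too small to matter? I make 300 μg/ml about 1 mM, roughly a hundred times or more what inhibits translation in cultured cells. Even with incomplete absorption, continuous feeding should impair growth, and smaller females lay fewer eggs. That could easily explain both results. Losing gut bacteria could contribute too, though I'd expect less from that.

The crosses don't separate these causes, because every uninfected parent was also drugged. Poor hatching specifically from treated females mated to infected males would suggest cytoplasmic incompatibility, but wouldn't explain the survival loss.

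So I could conclude only that the cocktail clears detectable Wolbachia and harms the moths, most likely through direct toxicity. I'd drop cycloheximide, cure with rifampicin or tetracycline alone, restore gut flora using frass checked for Wolbachia, and compare lines after at least two drug-free generations. Treating an already uninfected line would measure the drug's own effect.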